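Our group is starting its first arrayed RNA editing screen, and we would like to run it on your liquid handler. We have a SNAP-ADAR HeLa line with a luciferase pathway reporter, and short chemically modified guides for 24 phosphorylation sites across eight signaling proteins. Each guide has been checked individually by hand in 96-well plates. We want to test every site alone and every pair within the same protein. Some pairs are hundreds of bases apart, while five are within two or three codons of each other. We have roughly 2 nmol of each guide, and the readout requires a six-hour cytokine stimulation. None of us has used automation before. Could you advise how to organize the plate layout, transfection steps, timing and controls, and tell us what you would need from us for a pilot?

We'd suggest staying in 96-well plates, where your guides are validated, and piloting one protein before the full screen. With three sites per protein, you have 24 singles and 24 pairs, though an uneven distribution adds pairs. Those 48 conditions and 12 controls fit the inner 60 wells, with buffer around the edge. Run matched stimulated and unstimulated plates in triplicate, with shuffled positions, on three separate days.

Every pair can simply be mixed, including the five close ones. Their guides overlap, but short SNAP-ADAR guides seem to bind briefly and leave while the edit stays, so they needn't compete. This may not hold for every pair, so check editing for those five against their singles and a distant partner. Stagger delivery or try one guide spanning both sites only if a loss is specific to the overlap. Confirm double editing by amplicon sequencing before interpreting them.

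We would reverse transfect, dispensing guides from a source plate, adding diluted lipid, waiting 10 to 20 minutes, then adding cells. Keep your manual conditions, or start with 2 pmol of each guide, 0.3 µL RNAiMAX and 10,000 cells per well. Top up singles with nontargeting benzylguanine guide so that total oligo and demand on the shared enzyme are constant. That uses about 110 pmol per guide across the screen, so 2 nmol comfortably covers dead volume and repeats.

If expression is inducible, add dox a day beforehand. Stimulate about 48 hours after transfection to allow protein turnover, and read six hours later, staggering the plates to keep that interval equal. Each plate should carry replicate nontargeting wells, lipid-only wells, a proven guide and a pathway inhibitor. Include a viability readout, since toxicity can mimic inhibition, and a sister plate for RNA. Retest hits without active SNAP-ADAR to exclude antisense effects.

For the pilot, ideally on a protein with a close pair, we'd do a dye run to check dispensing, then compare robot and hand transfections, looking for similar editing and a Z' around 0.5 or better. Please send your protocol, manual results and a spreadsheet of guide positions and pairings. We'd also need mycoplasma-tested cells, about 200 pmol of each pilot guide, extra nontargeting guide, and your lipid, cytokine and luciferase reagents.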